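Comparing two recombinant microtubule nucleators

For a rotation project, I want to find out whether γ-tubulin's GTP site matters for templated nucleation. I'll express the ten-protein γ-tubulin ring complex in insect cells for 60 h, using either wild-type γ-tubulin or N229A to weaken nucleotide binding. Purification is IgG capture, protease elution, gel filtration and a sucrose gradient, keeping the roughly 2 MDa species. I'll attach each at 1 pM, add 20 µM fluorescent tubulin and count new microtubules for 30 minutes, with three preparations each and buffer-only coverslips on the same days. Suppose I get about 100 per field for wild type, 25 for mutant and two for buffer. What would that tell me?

Subtracting the buffer background leaves 98 microtubules per field for wild type and 23 for the mutant, roughly a fourfold difference. Buffer coverslips show that spontaneous nucleation contributes little, and three preparations let you check that the gap exceeds batch variation.

Could N229A simply stop the ring from assembling? To explain these counts, the mutant sample would have to consist largely of unassembled material. However, gel filtration and the sucrose gradient select the roughly 2 MDa species, removing free γ-tubulin and small subcomplexes, and you then apply both at the same concentration. Poor assembly would therefore lower your yield, while the assay would still compare full-sized complexes. A subtler change in the shape of an assembled ring would be one way the site could influence nucleation.

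Provided the preparations agree, the result would tell you that γ-tubulin's GTP site matters for efficient templated nucleation. Assembled N229A complexes still nucleate well above background, but produce only about a quarter as many microtubules as wild type under these conditions.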